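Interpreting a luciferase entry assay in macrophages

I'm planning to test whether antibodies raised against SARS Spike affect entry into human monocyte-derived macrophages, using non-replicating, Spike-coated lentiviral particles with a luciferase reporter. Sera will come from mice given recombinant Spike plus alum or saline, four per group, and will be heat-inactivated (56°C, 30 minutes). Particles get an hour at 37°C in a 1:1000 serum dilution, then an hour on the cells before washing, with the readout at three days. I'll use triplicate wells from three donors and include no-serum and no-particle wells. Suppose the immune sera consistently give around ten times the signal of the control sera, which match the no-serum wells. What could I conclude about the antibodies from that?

Your readout needs a particle to enter a cell, reverse-transcribe its genome and express the reporter, so particles merely stuck to the surface or degraded after uptake should contribute little. Luciferase protein carried over in the particle stock could add background, but after washing and three days of culture it is unlikely to explain a tenfold rise, provided the signal is well above your no-particle wells.

The main alternative to consider is that something other than antibody in the immune serum is responsible. Heating inactivates complement but leaves some cytokines and acute-phase proteins intact, and if your controls received saline alone, alum exposure also differs between the groups. However, such a factor would have to persist until the bleed, survive heating, act on human cells at a 1:1000 dilution and raise transduction tenfold after only an hour of contact. That is a lot to ask, particularly as inflammatory activation tends to make macrophages less permissive to lentiviral vectors. Control sera matching the no-serum wells also shows that ordinary mouse serum components do nothing appreciable at this dilution. In contrast, anti-Spike IgG can readily remain active at 1:1000, and mouse IgG can engage human Fc-gamma receptors, giving coated particles a straightforward route into macrophages.

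You could reasonably conclude that the immunisation raised antibodies that enhance entry of Spike-pseudotyped particles into human macrophages, giving about tenfold more transduction at this dilution. Fc receptor involvement is the likely mechanism, which receptor blockade would test, while IgG depletion or purified IgG would formally confirm the attribution. The result is compatible with the same sera neutralising at higher concentrations or on ACE2-expressing cells. Because these particles do not replicate, it would not establish productive SARS coronavirus infection of macrophages or worse disease after vaccination.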